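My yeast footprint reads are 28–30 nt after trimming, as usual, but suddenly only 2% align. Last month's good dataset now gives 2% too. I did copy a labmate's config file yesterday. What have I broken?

The copied config almost certainly points to the wrong reference, since your good dataset now fails too. Look for an index for another organism, or swapped rRNA and genome paths. Diff it against your old config, or recover the alignment command from last month's log.

If the index is right, check whether UMI removal has changed or a strand setting is forcing reverse-only alignment to transcripts. Aligning 100,000 of last month's already trimmed reads directly to the yeast genome, then doing the same with the newly trimmed version, will show whether trimming is responsible.

Restore your settings and confirm that the old dataset returns to its usual rate, using a fresh output directory so cached files aren't reused. Your new reads are probably fine.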